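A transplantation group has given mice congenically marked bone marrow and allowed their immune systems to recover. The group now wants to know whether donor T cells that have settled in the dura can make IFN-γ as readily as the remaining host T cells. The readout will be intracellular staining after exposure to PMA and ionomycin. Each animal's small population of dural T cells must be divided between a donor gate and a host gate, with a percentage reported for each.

Each gate yields a positive fraction p from n surviving cells, with standard error √(p(1−p)/n). Quartering the survivors therefore doubles the error, and selective death could shift p itself.

Survival depends on handling, and dural cells reportedly survive stimulation substantially better before dissociation. It follows that stimulation should precede digestion.

Incubate the intact dura with PMA, ionomycin and brefeldin A for 4 hours at 37°C, digest with collagenase D and DNase I for 30 minutes, and stain. The survival premise is thinly documented, so check both orders on matched duras.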